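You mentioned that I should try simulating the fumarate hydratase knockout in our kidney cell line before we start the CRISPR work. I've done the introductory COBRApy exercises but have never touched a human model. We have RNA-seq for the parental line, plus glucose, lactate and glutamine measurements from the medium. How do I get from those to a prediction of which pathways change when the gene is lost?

Start with Human-GEM and use your RNA-seq to extract a cell line model with ftINIT (in MATLAB's RAVEN toolbox), then load it into COBRApy. Without MATLAB, the full model will do for a first pass.

Convert your medium measurements to mmol per gram dry weight per hour using cell counts, timing and cell mass. Set these as exchange bounds (uptake is negative), allow only your medium's nutrients, and check growth against your doubling time.

Knock out FH by gene to remove both cytosolic and mitochondrial activities, and loosen the measured bounds, since the mutant's rates will change. Compare parent and knockout with parsimonious FBA, trusting shifts that survive flux variability analysis.

Expect less respiration, more lactate and fumarate secretion. Check that fumarate can be exported, or you may get false lethality.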